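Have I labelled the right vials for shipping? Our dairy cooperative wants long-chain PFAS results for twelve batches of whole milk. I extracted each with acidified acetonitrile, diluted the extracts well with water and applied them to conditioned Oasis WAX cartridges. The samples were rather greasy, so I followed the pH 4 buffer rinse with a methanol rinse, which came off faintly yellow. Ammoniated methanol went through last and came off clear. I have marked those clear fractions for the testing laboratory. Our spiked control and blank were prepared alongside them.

Most people would send the ammoniated methanol, and in your case that is correct.

There is a similar preparation in which that choice fails. When long-chain PFAS are loaded onto magnetite coated with primary-secondary amine, known as Fe3O4-PSA, organic solvent can release them without any base. A rinse meant to remove grease then acts as the elution, and the later basic fraction probably contains only a remainder. Someone who had rinsed those particles with acetone would need to submit the acetone.

Your sorbent is WAX, a weak anion exchanger designed for the sequence you ran. Its charged amine groups keep hold of perfluoroalkyl acids while plain methanol removes neutral material. Ammonia then neutralises those groups and lets the acids go. The yellow colour in your rinse reflects milk components being washed off and gives no reason to think that the PFAS went with them.

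Ship the clear fractions you have marked, together with the control and blank, in polypropylene vials with fluoropolymer-free closures. You have no need to change the procedure.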